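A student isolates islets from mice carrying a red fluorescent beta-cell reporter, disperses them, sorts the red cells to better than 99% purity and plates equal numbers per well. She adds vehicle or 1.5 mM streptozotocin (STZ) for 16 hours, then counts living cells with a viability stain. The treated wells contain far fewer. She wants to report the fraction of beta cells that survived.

1. The wells contain only sorted beta cells. Why does that matter?

In intact mouse islets, 1.5 mM STZ for 16 hours can kill nearly every cell, including non-beta cells, so each type needs its own count. Her sorting has already removed the other types.

2. How should she calculate survival?

She should proceed as usual, dividing the living count in treated wells by the living count in vehicle wells.

3. Can she call the result beta-cell survival?

Yes. It describes sorted beta cells at this dose, and she makes no claim that other cells are spared.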